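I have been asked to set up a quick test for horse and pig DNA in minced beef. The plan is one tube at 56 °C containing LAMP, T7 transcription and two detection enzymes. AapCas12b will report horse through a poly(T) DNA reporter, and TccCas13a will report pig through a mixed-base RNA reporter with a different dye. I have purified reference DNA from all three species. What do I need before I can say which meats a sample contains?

I need to know whether horse alone can read as horse plus pig. Two dyes don't guarantee two answers, because activated AapCas12b cuts many RNA reporters as well as DNA ones. Some labs get a false signal with this enzyme pair and others don't, so my own mixture has to settle it.

I'll run the complete reaction with only horse target at 1 ng/µL, then with only pig target, alongside a blank. If each lights just its own channel, the design stays.

If horse lights the pig channel, I'll repeat that reaction without TccCas13a. Should the signal disappear, I'll look for contamination or cross-activation of Cas13a. Should it remain, Cas12b is implicated, and fresh reagents won't cure that.

In that case I'll move pig detection to HheCas13a with a poly(U) reporter, which AapCas12b spares. HheCas13a sometimes gives no usable signal in one pot, so I'll screen primers and guides, confirm that it responds, and redo the controls. Crude mince extracts and traces of pig in abundant horse will need their own validation. The horse-only tube goes first.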